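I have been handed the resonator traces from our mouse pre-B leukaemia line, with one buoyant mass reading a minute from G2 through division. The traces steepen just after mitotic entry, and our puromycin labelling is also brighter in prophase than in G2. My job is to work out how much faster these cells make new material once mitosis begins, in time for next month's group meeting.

I can't call that slope biosynthesis yet. Cells swell on entering mitosis, and accompanying solutes, possibly ions, can register as mass even while translation rises. I need to reweigh with vehicle or EIPA, starting at 10 µM, and verify that swelling stops while G2 growth continues. I must also repeat the labelling with and without EIPA. If translation holds, the inhibited slope is my better proxy, and any lost excess is swelling-associated. If translation falls, I can't separate them. The evidence for this effect is thin, so I'll measure it in our own stock.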